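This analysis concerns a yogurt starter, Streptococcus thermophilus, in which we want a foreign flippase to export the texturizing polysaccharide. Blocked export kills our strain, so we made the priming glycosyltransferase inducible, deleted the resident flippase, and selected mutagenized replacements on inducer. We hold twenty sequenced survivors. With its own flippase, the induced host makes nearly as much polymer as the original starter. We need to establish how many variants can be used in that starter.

The primary endpoint will be growth with the priming enzyme under native control. We will not predict it from the host's nearly normal yield. That yield was measured with an efficient flippase and does not tell us how much more a weak one must do to keep the starter alive. Resources will allow for most candidates failing, although evidence is too limited to forecast a rate.

Eligible alleles must make polymer and rescue again after retransformation. We will compare polymer per cell mass, colony size and cell shape with both native-flippase strains, flagging low producers as marginal.

Every eligible allele will then enter the native flippase locus, retaining its promoter and ribosome-binding site, in a host with native priming control. An inducible native flippase elsewhere will stay on during construction to avoid selecting suppressors. We will plate serial dilutions with and without inducer, alongside native and unmutated foreign controls, and score colony size and uninduced counts divided by induced counts.

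Success also requires growth and polymer production after deleting the potentially leaky spare copy. Each background will have its own reported total.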